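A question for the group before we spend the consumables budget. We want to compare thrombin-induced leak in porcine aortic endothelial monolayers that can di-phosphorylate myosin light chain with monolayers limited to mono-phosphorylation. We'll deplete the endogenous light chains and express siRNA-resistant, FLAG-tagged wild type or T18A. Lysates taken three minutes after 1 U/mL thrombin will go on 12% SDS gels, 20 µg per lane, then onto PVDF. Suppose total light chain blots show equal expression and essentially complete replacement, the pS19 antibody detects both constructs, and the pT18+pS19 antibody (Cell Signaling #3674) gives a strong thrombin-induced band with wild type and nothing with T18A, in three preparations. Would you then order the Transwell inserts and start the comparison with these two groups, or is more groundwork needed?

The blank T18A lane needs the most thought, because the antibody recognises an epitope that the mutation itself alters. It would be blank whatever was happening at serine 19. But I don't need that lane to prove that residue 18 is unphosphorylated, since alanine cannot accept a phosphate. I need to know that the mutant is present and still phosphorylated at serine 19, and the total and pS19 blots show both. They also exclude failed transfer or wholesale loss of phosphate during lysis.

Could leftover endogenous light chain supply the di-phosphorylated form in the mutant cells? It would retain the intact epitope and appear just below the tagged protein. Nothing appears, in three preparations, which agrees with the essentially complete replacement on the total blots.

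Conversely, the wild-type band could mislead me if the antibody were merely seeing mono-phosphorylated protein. There are two such forms to consider. Protein phosphorylated only at serine 19 is an unlikely source, because T18A carries that phosphate and gives no band, although its altered epitope makes the test imperfect. Recognition of protein phosphorylated only at threonine 18 is something these blots do not test. It would matter greatly with an S19A construct, where that is the only phosphorylation the pair of sites allows.

Both of our constructs keep serine 19, however. In wild type it is the site that myosin light chain kinase prefers, so phosphate on threonine 18 ordinarily accompanies phosphate on serine 19, and the pS19 blot confirms that the serine is being used. A strong thrombin-induced band in wild type can therefore take its usual meaning. A Phos-tag gel would give the fraction in each state, but would not change which groups I compare.

The tag and the knockdown are shared at equal expression, and the mutant cannot acquire a phosphate at residue 18 after the three-minute sample. I am confident that these groups provide the intended contrast. I would order the inserts and start the comparison at 1 U/mL thrombin, reading each group's leak against its own vehicle-treated baseline.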